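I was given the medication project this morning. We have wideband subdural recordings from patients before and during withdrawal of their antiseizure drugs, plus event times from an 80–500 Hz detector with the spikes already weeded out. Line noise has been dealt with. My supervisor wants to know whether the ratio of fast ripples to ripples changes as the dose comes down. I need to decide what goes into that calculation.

Ordinarily I would split the filtered events at 250 Hz, but that puts short gamma bursts in my denominator, because their broad spectra reach through the filter. They could be a fifth of detections, though I must check that here. If withdrawal changes gamma alone, my ratio would still move. So I'll take each event's spectrum from the unfiltered recording at its envelope maximum and look for the peak across 60–500 Hz. Anything under 80 Hz gets a separate tally for each dose period, and only the rest enter the ratio.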